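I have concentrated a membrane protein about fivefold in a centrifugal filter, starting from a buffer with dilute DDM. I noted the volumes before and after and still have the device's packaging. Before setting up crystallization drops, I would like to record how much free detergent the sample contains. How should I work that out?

Read the membrane material and cutoff from the packaging, because micelle size alone will mislead you. DDM near 0.5 mM passes almost freely through 50 kDa polyethersulfone (PES), yet builds up over 50 kDa regenerated cellulose and 30 kDa PES. Multiply your starting concentration by 1 + cf × (n − 1), where n is the fold concentration. The retention factor cf is about zero for the first device and about 0.6 for the other two. These values are provisional and can shift with starting concentration, so confirm yours by assaying your buffer before and after an identical spin.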